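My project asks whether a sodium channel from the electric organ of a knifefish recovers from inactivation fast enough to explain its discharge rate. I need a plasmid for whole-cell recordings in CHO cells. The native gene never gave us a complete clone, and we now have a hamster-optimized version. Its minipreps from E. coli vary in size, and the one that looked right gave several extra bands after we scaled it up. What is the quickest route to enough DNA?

Begin a redesign now, because the gene seems to rearrange during growth. Optimizing for hamster expression offers no assurance of stability in bacteria. Aim instead for the greatest possible nucleotide distance from the fish gene, with an unchanged protein.

Read the native sequence directly from uncloned cDNA amplicons. Pick the most different synonym for every codon, breaking ties away from the hamster version. Then remove fresh repeats, promoter-like motifs, extreme GC stretches and runs of rare codons. Keep identity, meaning matching bases over coding length, as low as practical. Check the translation and order it with vendor optimization disabled.

In parallel, screen more colonies at 30 °C in a strain intended for unstable inserts. If independent clones still rearrange, commit to the new gene.

The precedent is limited to two frog channels, so test yours by regrowing it. Digest and fully sequence each large preparation, then confirm currents above those of mock-transfected CHO cells before measuring recovery. Weak currents alone would not mean that the plasmid had broken again.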